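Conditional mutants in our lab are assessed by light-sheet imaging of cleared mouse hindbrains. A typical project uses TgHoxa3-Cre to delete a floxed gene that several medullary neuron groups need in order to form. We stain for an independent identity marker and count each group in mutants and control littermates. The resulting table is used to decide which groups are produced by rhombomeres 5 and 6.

A quick reading would assign every surviving group to another segment, and could misplace whole populations. TgHoxa3-Cre deletes in r5 and rostral r6, so neurons from caudal r6 keep the gene.

1. Make MafB-Cre the deciding driver. Its territory includes r5 and the whole of r6. Loss of an r5 control group in TgHoxa3-Cre mutants is no substitute, because that control lies outside the gap.

2. Breed MafB-Cre, TgHoxa3-Cre and Egr2-Cre individually to one nuclear reporter strain. A shared reporter keeps the comparison fair, and nuclear signal is easy to match to transcription factor staining.

3. Image stage-matched embryos during specification, for example at E11.5. Egr2-Cre marks r3 and r5, so its second stripe ends at the r5/r6 border. Measure the other domains caudally from there. Signal next to the otic vesicle cannot prove completeness, and the edge can shift with reporter and background.

4. Calculate each group's labeled share as cells with both reporter and marker divided by all cells with marker. Keep animals and drivers separate so that variation stays visible. Intermediate shares can reflect mosaic recombination or mixed ancestry.

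5. Read the lines as a set, because their differences carry the positional information. Three positives indicate r5. Positives with only MafB-Cre and TgHoxa3-Cre indicate rostral r6. MafB-Cre alone points to caudal r6. A MafB-Cre negative supports an outside source after coverage is verified.

6. Look for Cre expression after differentiation. MafB is active in microglia and certain neurons, which can acquire label regardless of birthplace.

7. Repeat the deletion with each driver where feasible, since caudal r6 assignments have limited, largely indirect support. A caudal r6 group should disappear only with MafB-Cre. Collect before birth, as the wider deletion may be lethal to newborns.

8. If you have only TgHoxa3-Cre data, record caudal r6 as untested for every spared group, so that nobody takes survival as exclusion.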